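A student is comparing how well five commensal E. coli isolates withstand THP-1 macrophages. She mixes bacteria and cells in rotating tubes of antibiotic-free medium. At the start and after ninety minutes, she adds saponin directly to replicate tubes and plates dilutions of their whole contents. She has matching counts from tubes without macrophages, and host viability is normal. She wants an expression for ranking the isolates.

A colony count includes only bacteria that are both alive and present in the material sampled. When cultures are held in gentamicin and washed before lysis, bacteria that leave macrophages vanish from the count, and release must be measured separately. Here the medium has no antibiotic and the whole tube is lysed, so that loss cannot occur.

Let I be the live bacteria inside cells and E those outside. The plates estimate N = I + E. When a bacterium exits, I falls by one and E rises by one, leaving N unchanged. Uptake cancels in the same way. Only division and death alter the total.

Net survival is therefore the ordinary ratio N90/N0. Isolates may grow at different speeds, so divide by the corresponding change in the macrophage-free tubes:

R = (N90/N0)/(C90/C0).

She should calculate R for each independent experiment, average its logarithm and rank the isolates with confidence intervals. A smaller R means greater net suppression by macrophages, including the effect of uptake. No additional sampling is needed.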